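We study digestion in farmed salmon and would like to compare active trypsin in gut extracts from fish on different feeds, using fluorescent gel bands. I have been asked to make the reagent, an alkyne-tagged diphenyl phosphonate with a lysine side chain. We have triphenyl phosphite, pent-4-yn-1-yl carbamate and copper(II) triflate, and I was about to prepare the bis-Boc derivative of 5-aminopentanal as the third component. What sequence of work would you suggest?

Make 5-azidopentanal your third component. That choice should lift the condensation from a twentieth or less to roughly two-thirds, although the precedent is slim enough to warrant a test batch. The bis-Boc compound fails, possibly because it sheds a Boc group under Lewis acid and then closes into a ring.

Obtain the aldehyde by Dess-Martin oxidation of 5-azidopentan-1-ol that has been washed free of inorganic azide. Both organic azides are potentially explosive, so use small amounts behind a shield, with no distillation.

Your copper salt suits triphenyl phosphite. Use it catalytically in dichloromethane, and leave the three components overnight, for 16 hours, at room temperature. Add nothing reducing, which could click the azide onto the alkyne. Unmask the amine over about three days with resin-bound triphenylphosphine in wet THF, then filter. Look for loss of the infrared azide band, and verify the intact probe by NMR and mass spectrometry.

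Before comparing feeds, run progress curves and jump dilution with trypsin, and include inhibitor-pretreated extracts. A band alone cannot establish irreversible binding.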